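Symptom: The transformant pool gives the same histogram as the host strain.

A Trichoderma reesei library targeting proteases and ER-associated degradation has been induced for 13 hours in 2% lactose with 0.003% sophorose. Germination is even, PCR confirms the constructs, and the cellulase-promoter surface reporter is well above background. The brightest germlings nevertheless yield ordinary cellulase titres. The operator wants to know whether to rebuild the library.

Likely cause: The screen may precede the bottleneck. Degradation probably costs little until the secretory pathway is busy, so this result does not show that the library lacks improved clones.

Remedy: Keep the library and rescreen it as protoplasts from well-induced mycelium. Wall removal leaves sufficient signal, even with a surface reporter.

Give fresh spores 24 hours at 28 °C in 2% glucose minimal medium. Subculture one-tenth volume into 2% microcrystalline cellulose medium for 72 hours at 160 rpm. Treat the hyphae with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in osmotic buffer at 30 °C until protoplasts are plentiful, and filter them. Using identically prepared host cells to set the gate, sort at low pressure into wells of minimal medium containing 2% glucose and 1 M sorbitol. Expect growth in roughly one well in three.

If the overlap persists: Measure secretion over time and try a later harvest before rebuilding.

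Verification: Support for this remedy is narrow. Compare recovered clones with random transformants and a marker-matched host for secreted endoglucanase per unit mycelial protein.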